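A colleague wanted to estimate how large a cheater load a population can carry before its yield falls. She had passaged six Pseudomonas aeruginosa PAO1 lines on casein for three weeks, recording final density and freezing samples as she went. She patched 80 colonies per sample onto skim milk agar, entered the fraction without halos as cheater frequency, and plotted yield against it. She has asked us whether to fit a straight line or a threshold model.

Recount the cheaters with an N-acetyl-L-glutamate (NAG) plate before fitting either model. Halos mostly show LasB activity, but living on casein also takes the secreted aminopeptidase PaAP. Mutants in rpoS make normal halos while relying on their neighbors' PaAP. They can reach about a quarter of a population, so her plot could place the yield decline at too low a cheater load.

She should repatch every isolate onto ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% NAG, beside wild-type, lasR and rpoS controls. After 24 hours at 37°C, absent or marginal growth is negative. Her provisional cheater frequency becomes (halo-negative isolates + halo-positive, NAG-negative isolates)/all isolates.

NAG is a proxy with support from only one laboratory, so she should check representatives of each class, including the supposed cooperators. Sequence rpoS, lasR and psdR, then grow them on casein for 24 hours, both alone and marked at 1:99 with a cooperator of matching psdR background. Cheaters grow poorly alone but gain frequency in mixture. She can then compare her models using the corrected counts.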